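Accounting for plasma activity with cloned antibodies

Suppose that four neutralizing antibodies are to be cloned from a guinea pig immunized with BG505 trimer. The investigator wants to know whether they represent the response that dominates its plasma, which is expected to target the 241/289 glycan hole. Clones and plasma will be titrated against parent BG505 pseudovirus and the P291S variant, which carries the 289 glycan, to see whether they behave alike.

A shared loss against P291S does not establish a shared epitope. Some guinea pig C3/V4 antibodies also fail against this variant, so clones and plasma can agree while recognizing different sites.

Compare full profiles instead. Assay every sample in duplicate against the parent, S241N, P291S, T465N and mutants at 339, 363, 392, 357–360 and 396, with VRC01 to flag abnormal stocks. As a working threshold, count plasma titers under half the parent value as losses.

A clone that tolerates S241N but needs glycans 339 and 392 fits C3/V4. One that fails against S241N while tolerating N339A and the 357–360 change fits the hole, subject to a footprint that excludes fusion-peptide binding. Isolated losses at 357–360, 396 or 465 cannot specify an epitope, since each affects several kinds of antibody.

Plasma that shares a C3/V4 clone's losses but also fails against S241N may contain a mixture. In that event, report the clones as a possibly incomplete explanation and screen for an S241N-sensitive antibody.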